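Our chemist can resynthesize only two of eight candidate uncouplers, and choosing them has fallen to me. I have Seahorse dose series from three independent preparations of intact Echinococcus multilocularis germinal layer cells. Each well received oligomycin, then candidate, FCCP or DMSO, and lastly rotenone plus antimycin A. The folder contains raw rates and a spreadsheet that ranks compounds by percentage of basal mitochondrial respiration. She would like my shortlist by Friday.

My shortlist depends on that spreadsheet's denominator, which is baseline minus the final reading. In these cells, the final reading may never drop. The denominator would then hover around zero, and first place could go to whichever well happened to have the smallest one. Demanding that the inhibitors erase each response would also discard real uncouplers.

Only one laboratory has described this insensitivity, so I will inspect our raw traces and run inhibitors against vehicle, with mammalian cells to prove the stocks work. If our cells respond to FCCP but not to the inhibitors, I cannot label the remainder non-mitochondrial.

In that case, I will rescore every well without the subtraction. I will take the rise across the candidate injection and divide it by the rate just before that injection, provided this rate is well above cell-free background. After comparing with each plate's DMSO and FCCP, I will list both peak response and peak concentration, because equally tall peaks can conceal different potencies.

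The leaders go to the chemist once TMRE staining shows that they also depolarize mitochondria.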